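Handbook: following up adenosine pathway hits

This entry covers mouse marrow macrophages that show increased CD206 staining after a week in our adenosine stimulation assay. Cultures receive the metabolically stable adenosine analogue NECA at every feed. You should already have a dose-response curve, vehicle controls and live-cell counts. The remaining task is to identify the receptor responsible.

Most people would reach for adenosine receptor antagonists, and here that is right. Enzyme blockade with product rescue comes first when cells can turn the additive into another active molecule, as with adenosine and inosine. NECA resists that metabolism.

1. Choose a submaximal NECA dose, because excess agonist can overcome competitive antagonists.
2. Add A2A-selective and A2B-selective antagonists separately and together, because NECA activates both subtypes. Include antagonist-only wells to reveal baseline shifts.
3. Knock down the implicated receptor and repeat the staining, since drug selectivity is imperfect.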